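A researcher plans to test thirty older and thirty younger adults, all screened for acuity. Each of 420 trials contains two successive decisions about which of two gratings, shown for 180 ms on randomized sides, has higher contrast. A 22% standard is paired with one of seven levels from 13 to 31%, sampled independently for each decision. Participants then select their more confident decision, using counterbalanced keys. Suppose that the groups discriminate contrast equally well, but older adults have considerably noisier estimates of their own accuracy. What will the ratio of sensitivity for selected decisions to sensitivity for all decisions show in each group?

Choosing the more confident of two decisions sorts them by their estimated reliability. When those estimates are good, the selected decisions contain fewer errors at a given contrast difference, so their psychometric function is steeper and the sensitivity ratio exceeds 1. Random selection gives a ratio of about 1.

A preference for the first or second decision could affect this sorting. However, contrasts are sampled independently, so neither position is systematically easier. A modest preference mainly settles near ties and lowers the ratio slightly. To erase the expected difference, younger adults would have to choose by position far more than older adults, and nothing here suggests that.

The ratio should therefore be clearly above 1 in younger adults and lower, closer to 1, in older adults. Sensitivity across all decisions will be similar in the two groups, but noisier self-assessment will make older adults select the less reliable decision more often. Their ratio should remain above 1 as long as their confidence retains some information about accuracy.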